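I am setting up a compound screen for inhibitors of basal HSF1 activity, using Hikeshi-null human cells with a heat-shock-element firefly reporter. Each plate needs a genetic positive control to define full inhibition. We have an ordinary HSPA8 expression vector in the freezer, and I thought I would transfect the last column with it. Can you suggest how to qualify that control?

Your intended low control may read higher than vehicle. HSPA8 encodes Hsc70, which relies on Hikeshi to reach nuclear HSF1, and overproduction does not solve that. Left in the cytoplasm, it may instead keep firefly luciferase active longer.

Build the control from Hsc70 bearing a classical nuclear localization signal, with Hikeshi re-expression as a second reference. Because the direction may vary between lines, put both on a pilot plate beside your freezer vector and empty vector. Adopt a dose that gives nuclear staining, reduced luminescence and reduced HSPA1A mRNA.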